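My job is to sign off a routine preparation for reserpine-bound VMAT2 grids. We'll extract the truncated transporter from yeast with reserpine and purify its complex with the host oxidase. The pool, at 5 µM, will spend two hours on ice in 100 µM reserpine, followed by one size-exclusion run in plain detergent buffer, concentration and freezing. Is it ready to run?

A drug-free column before freezing makes me pause, because persistence in membranes needn't mean persistence in detergent. Reserpine supplied only during extraction can be missing from the final map, even when it has promoted a larger particle. The cause is unknown, and labs differ on the outcome.

But that failure involves relying on the extraction dose. Our purified pool gets a twentyfold excess for two hours. Under those conditions reserpine binds this complex without a gradient, and stays through one column and concentration.

I'll run the plan as written, leaving the column buffer drug-free, and check the pocket density as usual when I build the model.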